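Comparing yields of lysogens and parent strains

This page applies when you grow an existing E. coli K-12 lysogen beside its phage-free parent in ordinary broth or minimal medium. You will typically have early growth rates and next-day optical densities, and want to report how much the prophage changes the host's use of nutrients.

1. Identify the phage. Lysogens of the O104:H4 outbreak Stx2a phage or close relatives can grow normally in LB, then crash to 10-30% of parental OD, apparently through spontaneous induction. Uninduced 933W lysogens may release nothing detectable.

2. Record your own 24-hour curve, because evidence is limited and endpoints conceal early stationary-phase lysis.

3. In each medium, compare the final whole culture with the exponential starter by qPCR. With ΔCt = Ct(phage) − Ct(chromosome), relative copies rise by 2^[ΔCt(starter) − ΔCt(final)].

4. Consult both results before blaming metabolism, since falling OD with a large rise supports induction.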